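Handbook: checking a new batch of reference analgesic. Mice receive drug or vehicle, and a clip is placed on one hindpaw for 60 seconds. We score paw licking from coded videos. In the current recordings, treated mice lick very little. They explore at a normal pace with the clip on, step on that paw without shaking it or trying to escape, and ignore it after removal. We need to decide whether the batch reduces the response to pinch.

Score licking as usual and read the decrease as analgesia.

1. Read the description of the animals before interpreting the score. Low licking can mislead when a strongly responding mouse shakes the paw instead, often going on to lick after removal. These mice neither shake nor attend to the paw afterward, so nothing has replaced the licking. Their normal exploration also argues against sedation or weakness.
2. Mark the start and end of each licking bout during the 60 seconds. Individual licks are too fast to count reliably. Keep the videos coded so that expectations cannot shift the boundaries.
3. Calculate licking seconds and bout count for each mouse, because a drug can change both how long and how often an animal licks.
4. Report the difference between drug and vehicle with a confidence interval. Use one value per mouse for each measure, since the mouse is the unit that was dosed.
5. Apply the usual batch acceptance criterion. Licking detects strong analgesia well under these conditions, and no further outcome is needed.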